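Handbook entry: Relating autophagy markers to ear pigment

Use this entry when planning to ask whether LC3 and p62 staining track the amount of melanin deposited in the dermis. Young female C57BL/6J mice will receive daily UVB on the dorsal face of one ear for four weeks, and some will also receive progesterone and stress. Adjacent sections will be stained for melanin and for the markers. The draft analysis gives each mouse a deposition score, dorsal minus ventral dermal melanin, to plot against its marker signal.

Replace the deposition score before plotting anything. In these mice, repeated dorsal UVB raises dermal melanin on the exposed face and lowers it below unirradiated levels on the shaded face, with or without progesterone and stress. The draft score counts both changes as deposition. A marker could therefore correlate with it by tracking the ventral fall.

1. Include matched, unirradiated mice with the same depilation and anaesthesia and no progesterone or stress. They provide the untreated values.

2. Do not substitute the shielded opposite ear. In mice given progesterone and stress, that ear also darkens.

3. Stain sections from all groups together, keeping track of orientation, so that batch differences do not enter the comparison.

4. Score melanin area fraction separately in the dermis and epidermis of each face, and read the markers in the same regions. The shaded epidermis shows no detectable melanin change, so it will not reveal the dermal fall.

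5. For each treated mouse, subtract the control mean for the same face and layer. Plot dorsal markers against the dorsal change and ventral markers against the ventral change, keeping treatment groups distinct. Each marker is then paired with what happened in its own region.

6. Compare two-face totals with those of controls before writing of net deposition. Expect a clear epidermal rise. The dermal total does not differ detectably from that of unirradiated mice, although noise could conceal a real increase.

Readers of an autophagy project will ask why the shaded dermis falls. The cause is unknown. Movement of pigment between faces is one possibility, and dilution of the stained fraction by ear thickening is another. The analysis does not depend on the answer, because the ventral value has ceased to be an untreated value in either case. Build the marker plots on the face-by-face changes from step 5.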